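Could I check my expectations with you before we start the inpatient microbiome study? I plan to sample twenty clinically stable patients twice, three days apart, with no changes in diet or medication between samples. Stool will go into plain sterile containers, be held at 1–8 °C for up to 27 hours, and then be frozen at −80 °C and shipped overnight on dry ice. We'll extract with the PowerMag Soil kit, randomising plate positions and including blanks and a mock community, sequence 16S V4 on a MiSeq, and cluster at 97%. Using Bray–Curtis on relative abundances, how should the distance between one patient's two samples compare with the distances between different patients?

A bacterium in this stool leaves a warm, anoxic colon, meets air and begins to cool. Strict anaerobes at the surface may die, while those inside remain largely protected. For 16S sequencing, however, a cell needs only to retain its DNA, so loss of viability matters little.

The main risk is that a facultative organism such as E. coli keeps dividing during the wait, making a sample held for 27 hours differ from its partner frozen promptly. To rival differences between patients, this would generally require several doublings. At 1–8 °C, such organisms divide extremely slowly or stop, and cold-tolerant species have too little time to rise from rarity. Nucleases also slow down. With prompt refrigeration, the proportions reaching the freezer should be close to those at collection, and dry ice preserves them in transit.

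At extraction, a thick-walled cell may resist bead beating better than a Bacteroides cell does. This biases the proportions somewhat, but the same organism meets the same treatment in both samples, so the bias should not erase a patient's signature. Randomised positions, blanks and the mock community cover the main processing artefacts.

Meanwhile, the organisms remaining in the patient experience the same diet, drugs and host for three days. Transit time and patchiness within stool will shift their measured abundances, and an inpatient community dominated by one taxon can occasionally swing sharply. Such swings would have to affect much of the cohort to overturn the comparison, which is unlikely in stable patients.

A patient's two samples should therefore be clearly closer to each other than to samples from other patients, even with 97% clustering. As rough estimates, Bray–Curtis distances might be 0.2–0.4 within patients and 0.6–0.9 between them, with a few unstable pairs overlapping the lower end of the between-patient range. The plan is sound as described.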